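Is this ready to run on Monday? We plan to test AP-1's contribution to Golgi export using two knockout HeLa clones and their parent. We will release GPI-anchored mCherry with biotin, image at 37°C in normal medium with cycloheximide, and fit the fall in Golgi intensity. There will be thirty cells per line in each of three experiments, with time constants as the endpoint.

Not quite. You take away one mechanism, then measure a total to which others can contribute. Whatever replaces the missing activity gets counted as though nothing had been lost. Pharmacologists meet this with strong lidocaine, which makes nerves secrete a peptide by an additional route, so that mutants lacking the usual ion channels resemble normal nerves.

Your additional route runs along microtubules. Expect similar time constants in all three lines, and a false impression that AP-1 contributes nothing.

Cells lacking AP-1 still empty the Golgi through apparently unsorted tubules, so add a nocodazole arm for every line. Give 10 µM four hours before biotin and leave it in. Verify that the stacks scatter and the parent still exports, then compare the knockout-to-parent ratio of time constants between arms. It should rise in nocodazole. In the untreated arm, film the carriers with VSVG as a second cargo, since shared tubules suggest failed sorting even at normal speed.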